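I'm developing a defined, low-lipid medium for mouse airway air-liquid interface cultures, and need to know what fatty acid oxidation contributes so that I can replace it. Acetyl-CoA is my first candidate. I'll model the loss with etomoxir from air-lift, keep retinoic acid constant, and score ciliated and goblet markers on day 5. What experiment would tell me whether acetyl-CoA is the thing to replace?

Any substitution test depends on the cells tolerating the substitute. An ingredient can meet a need and still interfere with the process it was meant to support, leaving the impression that the need never existed.

You would probably reach for acetate or citrate. At 5 mM, either can shut down differentiation in this system despite pH adjustment. They may feed back on fatty acid oxidation, although that hasn't been established. A failed substitution could thus send your formulation work away from the right metabolite. This rests on little evidence, and results don't agree across labs, so test it in your base medium.

First treat the supplement as a possible inhibitor. Run it by itself beside vehicle, etomoxir and the combination, balancing sodium and pH across three independent cultures. Keep day 0 RNA to show normal induction. If the supplement prevents that induction, dilute it until the markers return, then repeat the rescue. Only then is it worth assaying acetyl-CoA, since proof of delivery cannot show that an ingredient is harmless. There may be no dose that does both jobs.

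Also ask whether the cells need the cytosolic supply at all. With oxidation running, block ATP citrate lyase or the citrate exporter SLC25A1, and score cilia near day 10. Ciliation can fall, but reports conflict. Before crossing off cytosolic acetyl-CoA, confirm reduced histone acetylation and try BMS-303141 or a knockdown.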